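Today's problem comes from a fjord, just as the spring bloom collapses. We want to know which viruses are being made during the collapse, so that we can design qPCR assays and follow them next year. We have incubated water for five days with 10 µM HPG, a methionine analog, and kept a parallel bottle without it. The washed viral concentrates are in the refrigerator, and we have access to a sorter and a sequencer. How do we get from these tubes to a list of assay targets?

Click the dye onto those viruses for six hours, with oxygen excluded. Bubble the solutions with argon, and use just 0.1 µM AF647-picolyl-azide with 0.5 mM copper sulfate, 2.5 mM THPTA, and 25 mM each of aminoguanidine and sodium ascorbate. Keep the tubes nearly full, closed and dark at room temperature.

Why not the familiar half hour? A virion is barely visible to a sorter. If it stays dim, it never gets collected, and you never design its primers. Argon preserves catalytic copper(I) and should protect DNA, while scarce dye probably sticks less where it shouldn't. You can get brighter particles, lower background and DNA that still sequences.

Then wash, counterstain with SYBR Gold, and sort against the identically clicked control. Lyse, amplify, assemble, and choose primers from the viral contigs, remembering that RNA viruses and genomes under 10 kb are easily missed.

Six hours is not a proven optimum, so click portions of both concentrates for 30 minutes too, and compare separation at fixed settings.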